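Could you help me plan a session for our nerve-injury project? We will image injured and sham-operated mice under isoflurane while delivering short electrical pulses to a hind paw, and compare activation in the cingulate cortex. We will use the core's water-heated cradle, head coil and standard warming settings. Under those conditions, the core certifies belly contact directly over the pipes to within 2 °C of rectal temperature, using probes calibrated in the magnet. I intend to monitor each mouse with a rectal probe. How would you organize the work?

Use the core's cradle and monitor rectal temperature as you propose.

Some water-heated cradles are a poor choice for pain imaging because the belly contact over their pipes reaches 45 °C or more while the anesthetized mouse has a normal core temperature. The measurement that rules this out is a calibrated reading directly above the pipes, and your core's certification covers exactly that. A floor cannot heat skin above the contact temperature, so contact within 2 °C of a normal rectal value stays below the noxious range.

I would run the sessions as follows.

1. Assemble the cradle and coil in their standard configuration, and start the circulator early enough for the bed to reach its working temperature.

2. Interleave injured and sham animals in the schedule, so that differences between days or times of day do not line up with the groups.

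3. Induce anesthesia, protect the eyes with ointment and position the mouse in the usual way. Insert the rectal probe to a consistent depth and attach the breathing sensor.

4. Place the stimulating electrodes at the same paw location in every animal. Acquire the anatomical images while temperature and breathing settle.

5. Begin functional imaging once rectal temperature is stable at the core's normal target. Use the same pulse settings, isoflurane protocol and interval from induction for both groups.

6. Log rectal temperature and breathing throughout. If either leaves your predefined range, pause the stimulation until the animal is stable again.

7. Keep each mouse warm and under observation until it has recovered.

8. Estimate the cingulate response for each animal and compare the groups, treating the mouse as the experimental unit.

In your methods, give the cradle model, bath setting, rectal range and the core's contact specification. You can schedule the animals on the existing equipment.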